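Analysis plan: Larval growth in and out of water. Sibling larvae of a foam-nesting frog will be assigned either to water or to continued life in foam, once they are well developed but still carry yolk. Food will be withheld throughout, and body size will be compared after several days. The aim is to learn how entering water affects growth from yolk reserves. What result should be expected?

Inspect the guts of both groups before crediting any size difference to yolk alone. In *Leptodactylus fragilis* moved at about 12 days old, expect larvae in apparently clean water to be larger after two days, with no visible yolk, guts full of brown material and signs of feces. Their foam-building siblings remain packed with yolk. For other species or younger hatchlings, treat this as a risk to check.

Faster yolk use probably contributes to the growth. The larvae probably also swallow something, which may or may not add to it, and water uptake is another possible contributor. Body size cannot separate these sources, so the analysis will proceed as follows.

1. Photograph both groups from below at assignment and at matched ages within the first two days. Score yolk and other gut contents separately, and establish whether size diverges before other material appears.
2. At each time, set aside siblings for dry masses of yolk and yolk-free body.
3. If material appears, view gut smears from both groups under a compound microscope. Algae, fibers or grit seen only in the water group demonstrate ingestion, without demonstrating added growth.
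4. If the smears are shapeless, repeat with rinsed larvae housed singly in sterile-filtered water. Disappearance of the material points to an outside source. Persistence could reflect their own waste or microbes they brought along.
5. If the source is outside, try rinsing and filtering as the first way to maintain fasting, and inspect the guts again.
6. Calculate conversion as dry body mass gained divided by dry yolk mass lost, using only samples taken before the gut holds anything besides yolk. Feeding would make later values look too high.

Attribute any gap to the whole change of conditions, which includes foam-making effort, crowding and waste buildup. If the aquatic larvae are larger and their guts hold unexplained contents or cannot be inspected, report the size difference and name both yolk use and incidental feeding as possible contributors.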